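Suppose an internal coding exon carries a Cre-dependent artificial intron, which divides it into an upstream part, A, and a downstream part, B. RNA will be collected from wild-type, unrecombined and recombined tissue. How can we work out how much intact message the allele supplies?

Most people would amplify a convenient distant junction. But the cassette's donor can join the following exon, omitting B from a minority of an affected allele's transcripts before Cre and essentially all afterwards. Distant signal thus sums messages with and without B, whereas B's junction with the next exon counts only the former, including any retaining the cassette's remnant.

Measure both as 100 × 2^(−ΔΔCt), normalised to a reference gene and wild type. Labs' results disagree, so also sequence several spanning RT-PCR products. Normal splicing and B levels before Cre, with only retention afterwards, would dispel my concern. Until then, don't equate distant signal with intact message.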